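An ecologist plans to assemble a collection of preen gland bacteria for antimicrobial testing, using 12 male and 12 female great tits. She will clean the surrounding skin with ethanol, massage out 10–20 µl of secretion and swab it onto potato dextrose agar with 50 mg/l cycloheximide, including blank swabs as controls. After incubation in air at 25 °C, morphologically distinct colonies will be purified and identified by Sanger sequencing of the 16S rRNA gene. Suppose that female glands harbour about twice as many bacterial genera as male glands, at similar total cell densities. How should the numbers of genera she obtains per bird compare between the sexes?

Let's trace what a genus must do to get counted. It has to leave an oily secretion, grow in air at 25 °C on a sugary, mildly acidic medium designed for fungi, and look different enough to be picked. Cycloheximide suppresses fungi, but does nothing to broaden that window.

The gland is warm, rich in lipid and probably short of oxygen in places. We will lose strict anaerobes, most lipid-dependent or fastidious organisms, and many slow growers. What remains will probably be a few hardy types, such as Bacillus, Staphylococcus or Pseudomonas. Picking by appearance merges some of those, and sequencing can only name what we picked.

Could the twofold ratio survive anyway? It could if the females' extra genera were just as culturable and just as likely to be picked as the shared ones. But we have little reason to expect that. Hardy generalists are likely to occur in both sexes, and with equal total densities, twice as many genera means fewer cells per genus on average. The additional ones are easily missed or overgrown. Skin organisms, which blank swabs won't reveal, could add a further shared background.

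So we should expect low, overlapping counts, roughly a handful of genera or fewer per bird in both sexes, with perhaps a slight female excess and probably no clear doubling. That would not show that the glands are equally diverse. The plates can still supply isolates for antimicrobial testing, but to compare richness she should sequence 16S amplicons directly from the secretion, with extraction blanks, and broaden the media and atmospheres for a more representative collection.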